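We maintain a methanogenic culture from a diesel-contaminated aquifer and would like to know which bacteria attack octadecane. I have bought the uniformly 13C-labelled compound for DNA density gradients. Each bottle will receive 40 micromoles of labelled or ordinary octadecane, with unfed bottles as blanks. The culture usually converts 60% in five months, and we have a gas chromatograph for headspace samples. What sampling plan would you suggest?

Let the gas chromatograph decide when each treatment ends, and keep up to ten months available for the labelled bottles.

Octadecane can yield 13.75 moles of methane per mole, so your theoretical yield is 550 micromoles. Measure methane every week or two, subtract the blanks, and harvest each treatment when it reaches about 330 micromoles, which is 60%. Record a final value before extraction and pair the bottles with the closest conversions. Your candidates are the taxa enriched in heavy fractions relative to their paired control. Try to avoid the plateau, when cross-feeding blurs the answer.

Stopping everything at five months is risky because methanogenic cultures can fall a month or two behind on fully labelled hexadecane, far more than ordinary isotope effects would predict. A similar lag would leave you with scant heavy DNA and a control community at a later stage.

The evidence is limited even for hexadecane, so for octadecane this is a precaution. Overlaying your two methane curves will show whether it applies.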